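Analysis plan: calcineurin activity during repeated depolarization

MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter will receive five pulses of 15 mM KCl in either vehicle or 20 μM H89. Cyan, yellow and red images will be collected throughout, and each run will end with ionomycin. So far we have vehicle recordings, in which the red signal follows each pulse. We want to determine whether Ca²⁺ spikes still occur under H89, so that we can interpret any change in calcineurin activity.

Spike occurrence will be scored with the high-affinity indicator YC-Nano50 (Kd about 50 nM). Early RCaMPs have a Kd near 1 μM and can stay flat under H89 while spikes continue. Ionomycin only demonstrates sensitivity to large rises.

1. Sister dishes will co-express YC-Nano50 and RCaMP. They will lack the calcineurin reporter, which uses the same colors as YC-Nano50.
2. Both sets will receive identical pulses, with and without H89. The drug will precede the first pulse and be included in every wash.
3. The background-subtracted yellow/cyan ratio and red intensity will each be normalized to baseline. Both indicators must follow every vehicle pulse.
4. A spike will be a reversible, pulse-locked YC-Nano50 rise exceeding those from buffer-only exchanges.

If YC-Nano50 alone responds, we will report persisting spikes, measured in parallel cells and missed by RCaMP. If neither responds, we will exclude resting saturation of YC-Nano50 before reporting no detectable spikes.

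We will not infer equal amplitudes from similar peaks, because YC-Nano50 saturates and buffers Ca²⁺. Nor can this design attribute H89's effects specifically to PKA.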